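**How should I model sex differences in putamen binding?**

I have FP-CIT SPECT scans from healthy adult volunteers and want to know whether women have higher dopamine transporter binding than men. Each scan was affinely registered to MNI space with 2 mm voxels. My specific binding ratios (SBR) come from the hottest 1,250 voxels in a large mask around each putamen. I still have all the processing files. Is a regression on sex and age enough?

**Best answer:** Recompute the ratios first, because your pipeline can create a sex difference by itself.

Women have smaller heads on average. Affine registration stretches all heads to one size, but striatal volume grows only as about intracranial volume^0.4, so small heads emerge with oversized striata. Your 1,250 voxels then cover just the bright core, which raises SBR.

For each volunteer, take the matrix A mapping native millimeters to template millimeters, without voxel-size scaling, and compute DET = |det(A[:3,:3])|. Values should cluster near 1.4 and be larger for smaller heads. On each side, average the hottest **N = round(1250 × DET^0.6)** voxels, making sure the mask holds comfortably more than that. Divide by reference uptake and subtract 1. Now fit your model.

Also plot SBR against DET within each sex, before and after the change. The upward slope should weaken, though some will probably remain. The exponent comes from whole-striatum MRI in older adults and may undercorrect the putamen, so be cautious about calling a small remaining sex difference biological.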